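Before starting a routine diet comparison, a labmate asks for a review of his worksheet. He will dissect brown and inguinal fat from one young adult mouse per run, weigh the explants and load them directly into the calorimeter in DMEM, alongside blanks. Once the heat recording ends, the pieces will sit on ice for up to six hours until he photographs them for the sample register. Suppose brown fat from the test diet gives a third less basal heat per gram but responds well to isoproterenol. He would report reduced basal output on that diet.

His reading would be right. Ice, a six-hour wait and a low baseline with a lively agonist response do resemble a known handling artifact. Mouse brown and inguinal explants that spend six hours on ice before calorimetry give less basal heat, and brown fat in that state still responds strongly to isoproterenol.

The order of events on this worksheet rules that out. Each explant is measured fresh and meets the ice only after its trace has been saved. Whether cold disturbs signaling and fuel supply or injures cells directly, it cannot alter a recording that is already finished. The weights are also taken beforehand, so neither part of the heat-per-gram figure is touched by the wait for photographs.

The usual analysis therefore applies. He should subtract the medium-only signal, divide by the initial weight, average pieces within each mouse and compare diets within each depot. The worksheet is approved as written, and he should report such a difference, with its confidence interval, as lower basal heat output in brown fat from mice on the test diet.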